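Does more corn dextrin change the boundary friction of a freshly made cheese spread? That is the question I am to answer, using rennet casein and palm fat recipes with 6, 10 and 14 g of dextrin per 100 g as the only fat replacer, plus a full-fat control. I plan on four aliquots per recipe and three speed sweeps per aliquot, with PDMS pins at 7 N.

I mustn't collapse all twelve curves per recipe. The control's peak will drop and narrow after its opening sweep, while the dextrin spreads change less, especially at the highest dose. An overall mean would confuse the effect of dextrin with the effect of rubbing.

Each fresh 1 g aliquot will go onto clean surfaces. If reloading on the same cleaned pins doesn't bring back the control's high peak, the pins need conditioning and a retest. Provided it comes back, I'll plot the peak of the mean first sweep against dose and give each later sweep its own plot.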